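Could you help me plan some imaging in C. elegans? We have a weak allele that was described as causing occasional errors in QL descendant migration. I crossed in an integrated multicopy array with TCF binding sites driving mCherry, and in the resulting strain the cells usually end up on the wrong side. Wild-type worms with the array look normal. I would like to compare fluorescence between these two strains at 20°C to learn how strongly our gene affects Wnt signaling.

First find out whether the array has made your mutant worse. Healthy worms can tolerate a disturbance that pushes a hypomorph past a threshold, so your normal control does not establish that the reporter is neutral.

1. From one cross, recover wild types and mutants, each with and without the array. Grow all four at 20°C.
2. Score final QL descendant positions by Nomarski optics, without using mCherry.
3. Subtract the wild-type error frequency from the mutant frequency, separately with and without the array. If these effects differ, treat the array chromosome as a modifier.
4. Define the defect in array-free mutants, and assess signaling there by single-molecule FISH for the endogenous target mab-5 in QL.
5. Confirm that phenotype with an independent allele and rescue.

Extra binding sites might compete for TCF, but the insertion site or linked variants could also be responsible. How often reporters do this is unknown. If both mutant strains are equally affected and still have room to worsen, your fluorescence comparison is reasonable under these conditions.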